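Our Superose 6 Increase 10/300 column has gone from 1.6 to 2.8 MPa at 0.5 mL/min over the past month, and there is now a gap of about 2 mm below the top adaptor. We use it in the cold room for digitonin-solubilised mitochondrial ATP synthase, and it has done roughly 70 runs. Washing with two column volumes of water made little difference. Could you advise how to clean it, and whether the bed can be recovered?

The column is probably recoverable. The likeliest cause is precipitated digitonin, lipid and protein blocking the top filter and upper bed, with some compression. First check the pressure with the column bypassed, to exclude blocked tubing or an inline filter.

Let the column reach room temperature, replace the top filter, and wash with two column volumes of water at 0.1 to 0.2 mL/min. If the pressure normalises, allowing for the lower viscosity when warm, the blockage was at the top. Then clean in reverse flow at the same rate with one column volume of 0.5 M NaOH, two of water, and buffer until the pH is back to normal. If it remains high, try one column volume of 30% isopropanol for lipid, with water before and after. For stubborn protein, use 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl overnight, then repeat the NaOH.

Close the gap by screwing the adaptor down to the bed, without trapping air, before reversing the flow, and readjust afterwards. A 2 mm drop is usually harmless. Test with 100 µL of 2% acetone and compare plate count and symmetry with the specification. Replace the column if peaks split or the bed keeps sinking.

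To prevent a recurrence, chill digitonin buffers overnight and filter them cold, spin samples at 100,000 g, and flush out detergent before storage.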